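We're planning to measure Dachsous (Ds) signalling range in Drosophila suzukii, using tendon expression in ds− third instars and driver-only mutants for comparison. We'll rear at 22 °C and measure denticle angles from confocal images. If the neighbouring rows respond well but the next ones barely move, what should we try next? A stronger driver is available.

Notice that your groups differ in carrying an overexpressed protein at all, as well as in signalling. Supplying something can change its surroundings in ways unrelated to the function you care about. A transporter in lipid vesicles can seem calcium-regulated, for example, probably because calcium steadies the vesicles. The giveaway is that it still responds with its calcium sensor removed.

Your faint distant movement might similarly persist without Fat, the partner through which Ds acts. A stronger driver could enlarge it and persuade you of a relay that isn't there. In D. melanogaster, distant rows do depart from the mutant baseline when signalling is impossible. The cause is unknown, so your species needs checking.

Your next cross should put the same driver and Ds construct into ft− animals, with driver-only ft− siblings as their baseline. Don't reuse the ds− baseline, as the mutants may start with different patterns. Score five or more larvae of all four genotypes blind, and treat as signal only the shift toward the tendons that exceeds the shift in ft−.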